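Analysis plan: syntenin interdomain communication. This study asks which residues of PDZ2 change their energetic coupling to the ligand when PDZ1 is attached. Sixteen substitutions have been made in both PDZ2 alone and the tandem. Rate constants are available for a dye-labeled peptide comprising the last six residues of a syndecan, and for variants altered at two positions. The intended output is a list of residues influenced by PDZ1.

Measure both constructs with a longer, natively extended syndecan peptide before listing any residue. Use identical mutations, covering every candidate and several near-zero controls in replicate. At each length, calculate tandem minus isolated coupling with its propagated error. List differences found at both lengths as supported, and label those that disappear as specific to the short complex.

Neither matching affinities nor agreement between the two ligand positions will waive this requirement, because strong distal couplings can meet both conditions and still vanish on extension. That behavior has been little explored, so we will test it directly.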